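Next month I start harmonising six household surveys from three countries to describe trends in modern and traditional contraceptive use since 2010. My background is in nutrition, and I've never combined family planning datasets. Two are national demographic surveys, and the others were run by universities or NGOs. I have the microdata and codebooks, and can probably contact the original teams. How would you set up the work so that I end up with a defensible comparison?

I'd establish which surveys are comparable before combining anything, and estimate trends within each country. Six surveys may give you only two points per country.

- Start with a spreadsheet of each survey's coverage, eligibility, dates, wording and skip patterns. Ask the teams now for questionnaires, interviewer manuals and design variables.

- Choose a common population, usually married or cohabiting women aged 15 to 49. Compare a regional study only with the same region of a national survey.

- Recode individual methods into modern, traditional or none by script, following the Guide to DHS Statistics. Fix one rule for lactational amenorrhoea and Standard Days, assign dual users their most effective method, and keep pregnant women in the denominator as non-users.

- Check whether current use was prompted method by method. Unprompted questions miss withdrawal and rhythm, but can also miss modern methods, even implants and injectables, so a wording change can manufacture either trend. With dual users coded as above, the modern figure may shift more. This doesn't hold everywhere, so check it wherever a survey recorded spontaneous and prompted answers separately, and use the version that matches your other surveys.

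- Reproduce each survey's published estimate before applying your definitions, using its weights, strata and clusters. This is your best error check.

Present differences with confidence intervals, then repeat with age standardisation and without the least comparable surveys. Where wording or sampling can't be reconciled, show separate points without a trend line.

IPUMS DHS may already have harmonised your national surveys. If you need annual national trends, the UN Population Division's modelled estimates are better, and they also make a useful benchmark.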